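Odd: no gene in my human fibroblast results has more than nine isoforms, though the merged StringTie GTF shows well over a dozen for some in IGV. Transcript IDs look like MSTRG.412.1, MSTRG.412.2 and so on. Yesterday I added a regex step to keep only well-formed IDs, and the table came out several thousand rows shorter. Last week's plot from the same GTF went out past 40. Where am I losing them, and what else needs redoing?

Yesterday's regex is almost certainly allowing only one digit after the last dot, so MSTRG.412.9 passes while MSTRG.412.10 and above are dropped. That would explain both the ceiling of nine and the missing rows. Look for something like `^MSTRG\.\d+\.\d$` and change it to `^MSTRG\.\d+\.\d+$`, doubling the backslashes if it's an ordinary R string.

To confirm, print the rejected IDs, which should be full of suffixes of 10 and higher. Look for ENST or NM_ IDs there too. If you merged with a reference annotation, known transcripts usually keep their original IDs, and an MSTRG-only pattern will still discard them after this fix. If the step extracts IDs instead of filtering them, it may have truncated .10 through .19 to .1, with the rows then lost or summed during deduplication. In that case, some surviving values could be wrong too.

Unless there were particular malformed entries to remove, I'd drop the regex and take transcript_id and gene_id directly from the GTF attributes. Rebuild from the unfiltered input, then check that the transcript total matches the GTF, the maximum is back above 40, and one of your IGV genes has the right count. If it still stops at nine, print the row count and maximum after each step to find another pattern or join doing the same thing.

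Redo everything downstream of that table since yesterday: isoform counts, plots, gene totals summed from transcripts, isoform proportions, normalisation, differential expression or usage tests, and enrichment. The loss falls on isoform-rich genes, so it is a systematic bias, and even untouched genes can have different adjusted p-values. Replace anything you've exported or shared as well.

Your alignments, merged GTF and last week's plot are unaffected. Quantification only needs repeating if the filtered list was used to build its GTF or index. While you're in the script, make each filter save its rejected rows and stop if it removes more than you expect.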